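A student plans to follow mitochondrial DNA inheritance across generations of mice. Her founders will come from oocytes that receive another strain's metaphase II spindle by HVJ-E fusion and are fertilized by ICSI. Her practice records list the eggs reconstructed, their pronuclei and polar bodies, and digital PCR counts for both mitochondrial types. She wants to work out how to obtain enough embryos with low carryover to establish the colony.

Most people would reconstruct the eggs, allow an hour of recovery, inject, and scale up to cover the losses. A better sequence follows from how the counts arise.

Founders come from normal zygotes, whose frequency is F = zygotes with two pronuclei and a second polar body / reconstructed oocytes. Ordinarily, an egg holds at metaphase until sperm triggers a calcium rise. Aspiration and fusion, even by HVJ-E, can supply a false trigger, probably through calcium entry. A recovery period then lets meiosis proceed without sperm, which can lower F.

It follows that sperm should already be present during reconstruction. Since sperm also starts activation, the exchange should come immediately, in small uninterrupted batches. Finally, F requires polar body extrusion, which cytochalasin can block, so exposure should be low. These constraints give the procedure.

1. Inject the intact recipient at a distance from its spindle.
2. At once, start 5–10 minutes in about 2.5 µM cytochalasin B.
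3. Remove the resident spindle through a 15 µm bore.
4. Draw the donor spindle into a 12 µm bore. In 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium mixed 5:3:2, expel and swing off the cytoplasm at each end, preserving the membrane.
5. Immediately expose half the karyoplast to HVJ-E for 40–60 seconds, set it beneath the zona, and press it onto the recipient for 3–5 minutes.
6. Wash the fused egg thoroughly and culture it.

F can then approach the ICSI-only rate. Carryover equals spindle-donor mitochondrial copies divided by total copies, and step 4 should cut it severalfold. The reconstructions needed equal the desired zygotes divided by F, with extra for later losses.

The mechanism rests on qualitative staining, and the advantage is inconsistent across laboratories. Before sizing the colony, measure F for both sequences in shared sessions, with about 80 oocytes of equal age apiece and an ICSI-only control.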